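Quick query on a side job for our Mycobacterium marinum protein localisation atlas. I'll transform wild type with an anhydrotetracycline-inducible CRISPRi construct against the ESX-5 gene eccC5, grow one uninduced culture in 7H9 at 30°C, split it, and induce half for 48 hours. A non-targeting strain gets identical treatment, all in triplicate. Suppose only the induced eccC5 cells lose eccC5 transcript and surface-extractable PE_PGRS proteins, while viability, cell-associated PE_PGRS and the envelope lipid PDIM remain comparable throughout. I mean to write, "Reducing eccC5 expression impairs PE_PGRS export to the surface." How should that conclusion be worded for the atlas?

The induced and uninduced cells come from one culture, so their history is identical until the split. This largely excludes a pre-existing mutation or a transformation artifact as the source of the difference. Anhydrotetracycline exposure and dCas9 expression do differ afterward, but the induced non-targeting strain experiences both and retains its surface proteins.

A fault common to all cultures is the next possibility. M. marinum can lose PDIM during laboratory growth, altering envelope permeability and its tolerance of ESX-5 depletion. Here PDIM was measured and remains comparable, and the brief split leaves little opportunity for a variant to take over. Growth medium or extraction conditions could strip surface material, but the controls yield PE_PGRS under those same conditions, so the assay can evidently detect it.

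Less surface protein could also reflect death or reduced synthesis. Comparable viability argues against the first, and retained cell-associated PE_PGRS argues against the second. The cellular pool need not rise when export falls, since unexported substrate can be degraded. Lysis would tend to add protein to the extract, and a gross change in extractability has no support in these observations.

CRISPRi can reduce expression of cotranscribed genes, and an individual guide can have unintended targets. The closely linked eccB5 gene, however, contributes to the same secretion complex. An unrelated target would have to reproduce precisely the defect expected from losing the ESX-5 ATPase while sparing viability and substrate abundance. Neither possibility warrants further work for a modest atlas statement that makes no claim of direct interaction or complete dependence.

The conclusion can stand as proposed: "Reducing eccC5 expression impairs PE_PGRS export to the surface." Given the stated results, it is supported with high confidence and requires no further qualification.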